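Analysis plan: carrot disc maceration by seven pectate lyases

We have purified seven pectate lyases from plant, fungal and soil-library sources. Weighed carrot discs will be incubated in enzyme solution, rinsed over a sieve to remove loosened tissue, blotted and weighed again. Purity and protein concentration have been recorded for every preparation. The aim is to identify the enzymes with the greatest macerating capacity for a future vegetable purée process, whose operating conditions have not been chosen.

A disc loses mass when enough pectin has been cut for its cells to wash away. That loss reflects the enzyme's capacity, the share of its activity available at the bath's pH, and any damage from the bath itself. Because optima can range from about pH 4 to 9, one bath recipe could make an excellent enzyme look inert. Our primary comparison will therefore place each enzyme at its own optimum, against its own buffer control.

1. We will profile every enzyme first, from pH 3.8 to 10, in 50 mM acetate, MES, Tris and glycine, with overlaps to reveal buffer effects. Reactions will contain 10 µL of desalted enzyme and 190 µL of buffer with 0.2% polygalacturonate and 0.1 mM calcium chloride. Dividing the blank-corrected slope per minute at 235 nm by 4.6 and by the path length in centimeters gives µmol of product per mL per minute.
2. Each enzyme will be dialyzed into phosphate-free buffer at its optimum, or the nearest pH it tolerates. After spinning, we will remeasure concentration and activity.
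3. Baths will start at 0.4 mg/mL with identical calcium and will be diluted if discs disintegrate completely.
4. Discs from the same carrot will receive active enzyme, its final dialysate or inactivated enzyme, preferably a catalytically dead variant. If dialysate alone damages discs, we will lower its strength or moderate its pH.
5. Separate discs will be weighed at five hours and daily for up to seven days. The outcome is percent mass lost with enzyme minus percent lost in its dialysate, compared at the same time point. Discoloration will be logged separately.
6. Low-ranking enzymes will be reassayed before exclusion, and each rank will carry its pH.

Existing support is slight, comes from leaves, and does not separate pH from buffer composition. We will gauge the effect in carrot by also running all seven in one buffer. Once a process pH is fixed, we will compare them at that pH on the actual feedstock.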